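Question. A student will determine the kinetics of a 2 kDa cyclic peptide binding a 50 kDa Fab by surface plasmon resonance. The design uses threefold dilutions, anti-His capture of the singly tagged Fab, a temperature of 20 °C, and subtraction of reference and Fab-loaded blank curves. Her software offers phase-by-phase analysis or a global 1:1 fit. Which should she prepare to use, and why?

Model answer. The experiment relies on a weakly anchored layer behaving alike in every solution. Such layers can detach on exposure, and their loss is then mistaken for a property of the sample. Macrophages on embryonic brain cavity walls, for example, come off during tissue preparation, making the walls look thinly populated.

Here missing Fab would be read as missing peptide, magnified 25-fold by their masses. Antigen binding apparently provokes release beyond that in blanks, so subtraction cannot remove it. A global fit would probably understate the complex's lifetime and misjudge ka.

She should prepare phase-by-phase analysis, and use it if sagging or below-baseline tails increase with concentration and cannot be traced to reference binding. Without those signs, global fitting stands. With them, she should end each association window before the downturn, fit an exponential, and obtain ka as the slope of kobs against concentration. Dissociation needs its own fit for kd, with a freely varying offset to accommodate the lowered baseline.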